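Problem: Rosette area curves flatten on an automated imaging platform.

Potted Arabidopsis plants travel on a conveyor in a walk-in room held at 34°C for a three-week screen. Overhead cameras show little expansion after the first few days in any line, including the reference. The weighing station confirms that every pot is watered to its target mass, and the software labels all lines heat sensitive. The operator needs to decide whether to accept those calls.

Growth curves recorded over weeks above about 32°C reflect air dryness as well as temperature. Correct pot weights cannot show whether roots are keeping up with water loss from leaves, and Arabidopsis can grow even at 36°C in humid air.

Withhold the calls and send a humidity logger around the conveyor at plant height. If it reads below 80%, humidify the whole route to at least that level, reconfirm 34°C, and restart with new seedlings. This minimum is approximate, so first check that reference plants keep expanding under the new conditions.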